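What does it mean when an antibody fails to bind? Under the electron microscope, certain antibody fragments attach to lone subunits of the HIV envelope protein but never appear on closed, three-part assemblies. They seem to break the assembly, but its neighbouring subunits probably just block their site.

Likewise, antibody 11G2 barely stains the surface enzyme ADAM10 on dying T cells, even as the enzyme's activity rises. A newly exposed lipid probably draws the binding site against the membrane. Both signals depend on the target's surroundings.

**Worked case.**

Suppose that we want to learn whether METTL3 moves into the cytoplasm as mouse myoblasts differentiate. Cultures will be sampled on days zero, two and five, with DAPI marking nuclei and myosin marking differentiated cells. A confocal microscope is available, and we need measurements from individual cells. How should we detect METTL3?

Comparing compartments means comparing molecular surroundings, and a site exposed in one may be covered in another. A cytoplasmic partner could obstruct METTL3 as the adjacent subunit or membrane seems to above, making real movement invisible.

Which antibody suffers must be learned by testing. Abcam ab195352 passes knockdown validation and detects both pools on blots, yet largely misses cytoplasmic METTL3 in immunofluorescence. The mechanism is unproven, and in myoblasts the failure remains a suspicion. Start with Proteintech 15073-1-AP, titrated against depleted cells in both compartments. Before measuring ratios, check that its staining follows tagged METTL3 and agrees in direction with blots of fractionated myoblasts at each stage.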